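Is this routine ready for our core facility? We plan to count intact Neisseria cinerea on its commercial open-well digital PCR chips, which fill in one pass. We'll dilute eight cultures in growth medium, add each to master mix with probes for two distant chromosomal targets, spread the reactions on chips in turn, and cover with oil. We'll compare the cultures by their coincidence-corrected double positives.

Your samples will queue in assay reagent before being partitioned. Where a reagent can dismantle the things being counted, a queue converts waiting time into apparent differences between samples, since whatever falls apart early no longer arrives as a unit.

Gonococci are known to lyse in alkaline PCR mixes. Whether N. cinerea does so in yours needs testing, but if so, its targets will separate, and the later cultures will look poorer in cells and richer in free DNA. Even the first could read low. I wouldn't call the plan ready.

Adding cells just before each loading only cuts the contact short. The way to keep reagent lysis from scattering targets is to load cells first in PCR-compatible medium, at about 0.1 per well, then concentrated mix to reach 1x, then oil.

Your chips may not allow this, since the first addition could leave no room and the second could wash cells out. Test that first. If two additions fail, you could validate rapid premixing with a hold-time series, in which counts should stay steady and agree with plating. Otherwise, move to a suction-loaded dead-end array. For a 12 µL chip, load 2.5 µL of cells, then 8 µL of mix, then oil.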